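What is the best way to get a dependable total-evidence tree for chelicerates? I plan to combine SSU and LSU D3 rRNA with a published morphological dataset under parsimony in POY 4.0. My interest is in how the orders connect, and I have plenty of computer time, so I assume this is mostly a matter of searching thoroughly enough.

Most people would start with unaligned sequences, pile on replicates and keep the shortest tree. However thorough that search is, choosing a different published dataset can yield a different alignment and cost you a molecular clade linking orders.

Instead, declare the positions that secondary structure resolves as prealigned, and reserve optimization for the doubtful segments. Taken together, the structural setup saves time and makes ordinal relationships more consistent across datasets under equal costs, though not necessarily truer. Free alignment lowers tree length anyway, so report the constrained combined tree even when it is slightly longer.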